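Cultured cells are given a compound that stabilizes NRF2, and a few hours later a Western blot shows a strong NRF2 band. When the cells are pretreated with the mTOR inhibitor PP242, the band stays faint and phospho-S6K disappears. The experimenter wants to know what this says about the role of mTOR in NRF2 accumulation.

PP242 inhibits mTOR and other kinases, so either could explain the faint band while phospho-S6K disappears. NRF2's rapid turnover means accumulation requires translation, but much translation continues without mTORC1.

The explanations diverge on one prediction: if mTOR is responsible, inhibiting it independently should also block induction. Before proposing a mechanism, therefore, compare rapamycin, starvation and especially Torin1, matched to PP242 for phospho-S6K and phospho-4E-BP1 suppression, each with and without activator. A block unique to PP242 is probably off-target. HEK293T cells can behave this way, but evidence is thin and labs disagree, so check your own cells.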